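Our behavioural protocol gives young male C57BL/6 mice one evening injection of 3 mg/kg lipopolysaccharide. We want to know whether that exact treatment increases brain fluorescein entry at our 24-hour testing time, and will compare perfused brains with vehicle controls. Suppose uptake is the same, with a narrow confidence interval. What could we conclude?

Tracer left in vessels could mask a difference, but you are perfusing it out.

A negative result from one exposure can mislead when that exposure stands in for inflammation generally, because the effect may only emerge at dangerous doses. Here, 3 mg/kg can cause little leak and 5 mg/kg can kill. Someone needing leak would try 2 mg/kg on two consecutive evenings, and verify it, since laboratories disagree.

You, however, are asking about this exact treatment. If it falls short of opening the barrier, that is your answer. Keep the single injection, and conclude that it causes no appreciable increase in fluorescein entry at 24 hours in your mice.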